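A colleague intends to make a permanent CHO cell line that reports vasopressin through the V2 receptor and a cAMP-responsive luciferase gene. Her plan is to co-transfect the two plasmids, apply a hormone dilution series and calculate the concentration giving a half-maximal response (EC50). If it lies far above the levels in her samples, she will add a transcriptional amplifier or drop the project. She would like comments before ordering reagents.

Letting a transient prototype decide a sensor's future is common, but it risks blaming the design for a weakness of gene delivery. In HEK-293T cells sensing angiotensin II through AT1R, co-transfection gives an EC50 more than a hundredfold above that of a selected pool carrying an integrated receptor. The pool has that advantage even when its reporter is transient.

It isn't established that V2 in CHO cells behaves likewise, so the plan needs a direct comparison. She should integrate the receptor, for example by Sleeping Beauty transposition and about ten days of antibiotic selection. She should then run full vasopressin curves on that pool and on co-transfected cells side by side, matching the transient reporter, total DNA, medium and timing. Repeat runs will show whether the EC50s differ by more than ordinary variation between runs. She should not count on adjusting the plasmid ratio as a substitute.

Because she wants a permanent line, my recommendation is to order the integration reagents now and postpone both the amplifier and any cancellation until the pool's curve is in hand.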